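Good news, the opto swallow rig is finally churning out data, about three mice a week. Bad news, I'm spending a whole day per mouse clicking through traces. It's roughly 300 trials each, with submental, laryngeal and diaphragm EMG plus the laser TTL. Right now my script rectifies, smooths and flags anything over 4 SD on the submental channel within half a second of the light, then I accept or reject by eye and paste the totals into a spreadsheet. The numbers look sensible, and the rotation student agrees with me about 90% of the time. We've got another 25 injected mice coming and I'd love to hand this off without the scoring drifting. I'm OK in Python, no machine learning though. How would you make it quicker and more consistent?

I'd have the script score the obvious trials and show a person only the doubtful ones. Simple rules should be enough, and the mice you've already scored give you something to tune them on.

- Write down what counts as a swallow. A good start is a submental burst that outlasts short pulses and peaks before an overlapping laryngeal burst, with a brief diaphragm pause. Go through your disagreements with the student first, since those show where the definition is loose.
- Use all three channels. With scipy.signal, band-pass at about 100 to 1,000 Hz if your sampling rate allows, make a 10 to 20 ms envelope, and extract amplitude, duration, lag (laryngeal minus submental peak time) and pause length. Scale to the pre-light median and median absolute deviation, which stray bursts distort less than the SD.
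- Label lookalikes separately so they don't inflate your counts. Sparse, uneven expression may activate both muscles with the laryngeal peak first, in bursts that stay within the pulse and lengthen with it. This is provisional, especially outside the postinspiratory complex, so check peak order against water-evoked swallows and, in suspect mice, compare 40 to 200 ms pulses and expression on each side.
- Sort trials into accept, reject and review. Send near-threshold events, conflicting channels and noisy baselines to review, aiming for 10 to 20% of trials.
- Build a small matplotlib viewer with fixed axes and single keys for yes, no, lookalike and unsure. Hide the group and laser power, and save each decision automatically to a CSV with the trial, scorer and script version.

Recheck previously accepted trials for negative lags, then tune on most of your existing mice and test on two or three you held back. If you only kept totals, relabel a few hundred trials in the viewer. Matching you about as well as the student does is a reasonable bar, but count misses and false positives separately. Include trials your current script never flagged, because you haven't been seeing its misses. Also run it on windows without light to get the chance swallow rate.

For the handoff, freeze the settings and keep about 100 consensus trials that each scorer takes at the start and monthly thereafter. Slip a random 5% of automatically scored trials into every review queue to catch drift, and score a mouse manually if a channel fails. Expect a few days of coding, then perhaps an hour per mouse.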